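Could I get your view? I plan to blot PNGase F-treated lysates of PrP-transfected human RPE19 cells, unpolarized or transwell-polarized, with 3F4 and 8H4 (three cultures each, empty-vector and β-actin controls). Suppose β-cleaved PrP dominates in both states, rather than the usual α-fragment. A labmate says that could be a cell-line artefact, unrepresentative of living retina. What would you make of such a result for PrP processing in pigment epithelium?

The first thing I'd check is whether the two fragments have an equal chance of being seen. The 3F4 epitope, around residues 109 to 112, spans the α-cleavage site, so that antibody detects the β-fragment C2 but misses the α-fragment C1. Alone, it would make β-cleavage look dominant almost regardless. However, 8H4 binds a C-terminal epitope shared by both, and PNGase F collapses their glycoforms, so you can compare them fairly within one lane. A roughly 20 kDa band seen by both antibodies, outweighing a roughly 18 kDa band seen only by 8H4, would be convincing.

Your labmate's concern applies to the comparison with living tissue. Both culture states share transfection, medium and ambient oxygen, so their agreement doesn't cancel those influences. Still, culture or overexpression would have to reverse the usual fragment ratio, and PrP-transfected lines commonly still make mainly C1. Polarization also addresses one major difference from native epithelium. I'd treat this as a limit on scope, with no particular reason to expect an artefact.

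Provided the dominance appears on the 8H4 blot, I'd conclude that the β-fragment is the main cleavage product accumulating in these pigment epithelial cells, regardless of polarization. That is reasonable evidence that pigment epithelium favors β-processing, and I'd report it as a finding in RPE19 cells. The same deglycosylated 8H4 blot on freshly isolated pigment epithelium would show whether it extends to the living eye.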